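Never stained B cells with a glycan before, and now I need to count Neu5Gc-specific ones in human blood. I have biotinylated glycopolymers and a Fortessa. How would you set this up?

I'd use the Neu5Gc polymer in two colours, with the matched Neu5Ac polymer in a third as a decoy. Choose alpha2,3-linked glycans if possible, because CD22 binds alpha2,6 sialosides regardless of BCR specificity. Alpha2,3 glycans can still stain B cells in both colours through other Siglecs, so pilot with and without 10 µg/mL anti-Siglec-9 before the probes. The best blocker for Neu5Gc is uncertain, so keep it if decoy binders fall while Neu5Gc-only cells persist.

Load each polymer separately onto streptavidin PE, APC or BV421, quench with free biotin and spin. Stain 10 to 20 million PBMCs for 30 to 60 minutes on ice, titrating from 0.1 to 5 µg/mL, with viability dye, CD19, CD27, IgD and a CD3/CD14/CD16 dump. Avoid FBS, milk and ordinary BSA, which can carry competing Neu5Gc, and use recombinant human albumin.

Count double-positive, decoy-negative cells, acquiring around a million B cells if you can, or enrich with anti-PE beads if they're scarce. Confirm that excess unlabelled Neu5Gc polymer blocks staining while Neu5Ac polymer doesn't.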